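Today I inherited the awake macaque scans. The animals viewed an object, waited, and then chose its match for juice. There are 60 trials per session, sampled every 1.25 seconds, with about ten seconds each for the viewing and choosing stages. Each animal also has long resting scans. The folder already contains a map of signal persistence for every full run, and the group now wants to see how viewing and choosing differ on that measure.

Eight volumes cannot support a Hurst exponent, so I need to join trials. It is tempting to use the existing maps as my baseline, but splicing itself tends to push task exponents up towards segmented rest. I could mistake that shift for something the monkeys were doing.

I will take eight volumes from each stage's onset and join them in order, making 480 points per region. My baseline will be 60 shuffled eight-volume pieces of rest.

Then I will run detrended fluctuation analysis: demean, sum cumulatively, remove quadratics in windows of size s, and find the root-mean-square residual F(s). After averaging F across sessions, I will fit the log-log slope over small scales that are straight for all three conditions. Viewing, choosing and cut rest get compared within each region, because a brain average could bury the differences.

I cannot assume macaques show the same rise as people, so I will measure it, also refitting intact runs over those scales. Pointwise shuffling should give about 0.5. Whatever emerges describes short-scale structure only.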